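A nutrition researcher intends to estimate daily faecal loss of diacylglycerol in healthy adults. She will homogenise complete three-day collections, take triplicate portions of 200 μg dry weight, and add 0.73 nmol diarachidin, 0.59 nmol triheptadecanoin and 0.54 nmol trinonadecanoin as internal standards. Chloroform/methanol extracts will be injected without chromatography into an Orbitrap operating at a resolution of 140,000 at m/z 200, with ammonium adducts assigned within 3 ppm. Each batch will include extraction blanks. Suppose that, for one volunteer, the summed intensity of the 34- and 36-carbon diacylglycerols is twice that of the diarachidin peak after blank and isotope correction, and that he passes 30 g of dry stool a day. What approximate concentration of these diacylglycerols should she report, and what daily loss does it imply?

She should report about 7.3 µmol per gram of dry stool, implying a loss of about 220 µmol, or roughly 0.13 g, a day.

Diarachidin is the appropriate reference because it is itself a diacylglycerol and shares the extraction and spray conditions. Assuming similar responses per mole, twice its intensity represents 1.46 nmol. Dividing by 0.200 mg gives 7.3 nmol/mg, and 30 g of stool therefore contains 219 µmol, at roughly 610 g/mol.

Could something native to stool share the standard's mass and make this read low? The spike equals 3.65 µmol/g, so even a 10% error would need around 0.4 µmol/g of a similarly responding compound at that exact mass. Arachidic acid is a minor dietary fatty acid, making diacylglycerols with 40 saturated acyl carbons very scarce beside the common 34- and 36-carbon species. The Orbitrap also separates most compounds that merely share the nominal mass. Any contribution should be too small to alter the estimate.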